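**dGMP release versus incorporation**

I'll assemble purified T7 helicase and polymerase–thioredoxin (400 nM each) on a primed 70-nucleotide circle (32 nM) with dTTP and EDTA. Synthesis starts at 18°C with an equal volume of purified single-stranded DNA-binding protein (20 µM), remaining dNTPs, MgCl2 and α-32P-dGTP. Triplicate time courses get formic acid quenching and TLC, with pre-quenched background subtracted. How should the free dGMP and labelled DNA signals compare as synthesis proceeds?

The label is on the α-phosphate, so free labelled dGMP reports nucleotides that were incorporated and then cut out again. Any dGTP hydrolysed by the helicase gives labelled dGDP, which TLC separates from dGMP. The expected source of monophosphate is therefore the polymerase's 3′ to 5′ exonuclease.

Could a nuclease carried in with the proteins, particularly the abundant binding protein, produce it too? To matter, it would have to digest an appreciable share of the new DNA all the way to mononucleotides during a short reaction at 18°C. Occasional endonuclease cuts would leave the label in DNA. A contaminating exonuclease needs an accessible end, but the growing 3′ end is served by polymerase in roughly twelvefold excess over template, and the displaced tail begins with unlabelled primer. EDTA also holds magnesium-dependent nucleases inactive during assembly. With purified proteins, a trace contaminant is unlikely to rival the very active exonuclease that sits on the polymerase itself, so it does not change the prediction.

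Both signals should rise together. Rolling-circle synthesis lets the polymerase go round the template many times, so labelled DNA should accumulate roughly linearly after any brief lag. Free dGMP should also rise roughly linearly above the pre-quenched background, but with a much shallower slope. As a rough estimate, expect it to be a few percent to a tenth of the DNA signal. That is far more than misincorporation alone would give, because correctly paired primer ends also visit the exonuclease site and get trimmed, especially when the fork hesitates.

While synthesis is steady and nucleotides are plentiful, labelled DNA will dominate and the ratio of dGMP to DNA will stay approximately constant. Take the ratio of the two slopes in that range as the number of dGMP residues excised per residue retained.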